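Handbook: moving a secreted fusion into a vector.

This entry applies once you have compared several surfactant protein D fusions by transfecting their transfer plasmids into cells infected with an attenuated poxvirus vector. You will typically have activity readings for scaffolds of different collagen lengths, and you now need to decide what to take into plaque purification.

1. Take forward the leader and the best active collagen-free design, including linker versions among your candidates. Collagen-containing fusions can screen well and then all express poorly from the genome, even with cassette and cells unchanged.
2. Make the recombinants simultaneously, because further transfections cannot reveal their yields.
3. Infect production cells at one multiplicity and harvest together, so that outputs are comparable.
4. Titrate the supernatants and keep the recombinant with reproducibly higher activity per volume. The order can reverse. Evidence for this is narrow, so let your own measurement decide.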